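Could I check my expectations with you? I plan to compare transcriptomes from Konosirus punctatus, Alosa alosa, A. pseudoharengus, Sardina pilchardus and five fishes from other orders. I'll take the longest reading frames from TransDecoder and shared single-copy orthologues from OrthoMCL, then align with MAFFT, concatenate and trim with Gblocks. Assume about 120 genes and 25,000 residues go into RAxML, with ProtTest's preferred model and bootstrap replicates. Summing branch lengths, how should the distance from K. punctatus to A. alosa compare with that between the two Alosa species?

Your comparison sets a split within one genus against a much older split between clupeoid lineages. As rough estimates, the two Alosa proteomes might differ by 0.005 to 0.02 substitutions per site, and Konosirus and Alosa by 0.04 to 0.10. Across 25,000 residues, that is about 125 to 500 changes against 1,000 to 2,500. Both are readily measurable and far from saturation.

Selecting shared single-copy genes and trimming with Gblocks favours conserved sequence, but this shortens both distances. Even halving them would leave a gap of hundreds of changes.

Hidden paralogues or misassembled reading frames could lengthen one Alosa branch. However, errors in A. alosa add to both distances equally. To reverse the order, A. pseudoharengus would need something like a thousand spurious changes surviving trimming, which a few imperfect genes are unlikely to supply.

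You should expect the K. punctatus to A. alosa distance to be clearly larger, probably severalfold and perhaps around tenfold. The two Alosa species should be sisters on short branches, with Sardina probably their closest sampled relative and Konosirus outside those three.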